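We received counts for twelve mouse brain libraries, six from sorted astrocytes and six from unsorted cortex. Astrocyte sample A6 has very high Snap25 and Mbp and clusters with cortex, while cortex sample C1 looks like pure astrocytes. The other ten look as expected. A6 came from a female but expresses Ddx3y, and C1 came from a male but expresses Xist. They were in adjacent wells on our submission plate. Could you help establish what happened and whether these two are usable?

This is almost certainly a reciprocal swap of A6 and C1, and both are probably usable once relabelled. Cell type and sex are independent clues, both are reversed, and adjacent wells offer an easy explanation. A poor sort wouldn't make a female sample express Ddx3y.

I'd confirm it in this order:

1. Check for mixing. Plot Xist alongside Ddx3y, Eif2s3y, Kdm5d and Uty for all twelve. With a clean swap, the library labelled A6 will have Y genes and only background Xist, and C1 the reverse. Substantial expression of both suggests a mixture.

2. Compare each with its presumed true group. C1 should sit within the astrocyte range for Aldh1l1, Slc1a3, Snap25 and Mbp, and A6 within the cortex range. Check PCA, mapping rate and library complexity too. Neuronal and myelin genes in C1 are particularly sensitive to cortex carryover.

3. Trace the handling. Compare your plate map with the facility's well and index assignments, and ask for their incoming RNA measurements. Cortex usually yields much more RNA, so unless you normalised the inputs, reversed concentrations would place the swap at or before their intake. If those were correct, look at library preparation and the sample sheet.

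4. Get independent evidence if doubt remains. Run qPCR for Xist, Ddx3y and Snap25 on retained RNA. Correct identities in your original tubes would place the error at plating or later. SNPs from the reads can help in mixed backgrounds, but rarely distinguish inbred littermates, so a transgene or knockout allele is more useful if you have one.

If both look clean, correct the metadata, leave the raw files untouched and document the change, even if you never find the exact step. Run the main analysis with and without the pair to show that your conclusions don't depend on it.

If either looks mixed, exclude it or remake the library from retained RNA. Dropping both still leaves five per group, though if the samples are paired by mouse, it also breaks their pairs.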